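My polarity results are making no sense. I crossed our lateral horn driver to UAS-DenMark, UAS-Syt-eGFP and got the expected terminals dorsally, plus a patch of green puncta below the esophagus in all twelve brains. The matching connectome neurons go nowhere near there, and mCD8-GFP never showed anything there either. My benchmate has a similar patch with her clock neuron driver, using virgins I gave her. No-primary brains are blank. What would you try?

My best bet is driver-independent expression from the reporter stock. Your patch is in the subesophageal zone, where this reporter can give stray green staining that passes for terminals, though you need to confirm that in your own stock. The same patch with two unrelated drivers points to the virgins you shared, and UAS insertions can leak in reproducible patterns under the influence of nearby enhancers. Your mCD8-GFP is a different insertion, so it needn't show the same thing. Blank no-primary brains argue against autofluorescence and secondary background, but don't test for leak.

I would stain five to ten brains each from the reporter stock alone and from w1118, alongside your cross. Use the same antibody mix in separate wells and identical imaging settings. That should distinguish these possibilities, in order of likelihood:

1. The Syt-eGFP insertion leaks. The patch will appear in the reporter stock but not in w1118. Switch to an insertion at another site, or another presynaptic marker such as Brp-short or Syt-HA, and check it without a driver first.

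2. The reporter stock has picked up a Gal4. This also gives a patch in the stock alone, but you would expect DenMark-positive cell bodies and dendrites too, so check the red channel in your existing stacks today. Replace the stock from a clean source if you find them.

3. The GFP primary binds something else. The patch will appear in w1118 as well. This is unlikely if you used the same antibody for mCD8-GFP, and a different anti-GFP should fix it.

Set up reporter virgins with w1118 males now, too, since their progeny provide the control with matching reporter dosage for your figure. If all the controls are blank, coexpress Syt-eGFP with a red membrane marker and look for a fiber leading to the patch, as concentrated vesicle labeling can reveal cells that mCD8-GFP missed.

Your dorsal terminals are probably fine. If they are absent without the driver while the patch persists, keep your twelve brains, exclude that region from the analysis and show the control alongside, identifying the patch as background in the legend. Let your benchmate know as well.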